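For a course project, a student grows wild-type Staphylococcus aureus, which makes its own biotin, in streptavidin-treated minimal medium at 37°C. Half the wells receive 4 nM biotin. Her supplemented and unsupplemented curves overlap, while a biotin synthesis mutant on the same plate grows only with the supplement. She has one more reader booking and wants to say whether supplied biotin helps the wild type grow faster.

**Can she conclude that biotin never helps?**
No. The mutant validates her medium, but the benefit depends on temperature and can vanish at the optimum.

**How should she use her last booking?**
She should repeat the comparison at 30°C for about 40 hours, calculating doubling time as ln2 divided by the exponential-phase slope of ln(blank-corrected OD) against time.

**What might she see?**
Biotin may cut the doubling time by roughly a third. Evidence is narrow and laboratories disagree, so she should check using independent cultures and report each temperature separately.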